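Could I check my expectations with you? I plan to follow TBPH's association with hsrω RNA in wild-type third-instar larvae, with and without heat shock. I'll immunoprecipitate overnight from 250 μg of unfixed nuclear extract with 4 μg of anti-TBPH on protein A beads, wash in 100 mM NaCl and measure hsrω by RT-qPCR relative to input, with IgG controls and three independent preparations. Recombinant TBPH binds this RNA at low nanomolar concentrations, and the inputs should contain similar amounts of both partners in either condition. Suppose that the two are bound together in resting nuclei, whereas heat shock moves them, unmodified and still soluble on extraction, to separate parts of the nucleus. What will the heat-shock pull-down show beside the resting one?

The pull-down reports what is bound when you wash the beads, so I'm wondering whether the nuclear arrangement survives that long. In your scenario, location is the only thing keeping TBPH and hsrω apart after heat shock. Extraction removes that separation, and nothing has been fixed. Could they simply find each other in the tube?

That would require both to be soluble, able to bind, concentrated enough and together for long enough. You've specified the first two. As a rough guess, if TBPH makes up 0.01 to 0.1% of your 250 μg, then half a millilitre contains about 1 to 10 nM, which is around its dissociation constant. Other RNAs will compete, but they do so in both extracts. Binding at these concentrations typically takes minutes to hours, so overnight is ample, and a 100 mM NaCl wash will preserve newly formed complexes as well as original ones. With similar inputs, both extracts should drift towards much the same occupancy.

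Would the controls reveal this? IgG measures background sticking, whereas this is specific binding by TBPH, and three preparations would just reproduce it. Even the resting signal couldn't establish that the two were together before lysis.

To preserve the difference, crosslink intact tissue immediately after treatment, using formaldehyde or UV on dissected material, and wash stringently. You could test for binding in the tube by adding distinguishable hsrω RNA at lysis and seeing whether it comes down. RNA FISH with TBPH immunostaining would show the separation directly.

As planned, expect the heat-shock pull-down to look much like the resting one, with hsrω enriched over IgG at a similar percentage of input, even though the partners were apart in the heat-shocked nuclei.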